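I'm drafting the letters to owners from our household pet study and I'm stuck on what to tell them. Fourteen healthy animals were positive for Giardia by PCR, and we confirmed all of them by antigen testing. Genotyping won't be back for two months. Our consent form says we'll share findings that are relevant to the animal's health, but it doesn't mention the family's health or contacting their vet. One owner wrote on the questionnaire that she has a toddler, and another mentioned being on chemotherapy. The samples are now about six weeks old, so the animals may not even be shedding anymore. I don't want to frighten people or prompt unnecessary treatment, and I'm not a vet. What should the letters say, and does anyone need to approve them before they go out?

Get your ethics board's approval first, and have a vet review the wording. Ask the board this week about the household advice, flagging the chemotherapy, and don't wait for genotyping.

I'd write to all fourteen: "Your pet's sample from [date] tested positive for Giardia, a common intestinal parasite. It may have cleared since, and healthy animals often need no treatment. Please share this letter with your vet, who can advise on retesting. Most pet strains rarely infect people, but wash your hands and pick up feces promptly. If anyone at home is very young, has weakened immunity or develops persistent diarrhea, tell their doctor."

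Ask permission to phone the owner on chemotherapy promptly, suggesting she or he tell the oncology team and delegate cleanup. Contact vets only with owners' consent.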